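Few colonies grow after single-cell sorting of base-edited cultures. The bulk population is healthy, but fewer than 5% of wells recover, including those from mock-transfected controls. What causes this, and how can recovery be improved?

Since the mock controls also fail, the cause is sorting or growth in isolation. In order of likelihood:

1. Single cells lack support. Sort into 150 to 200 µL of warm medium containing 20% serum and 30 to 50% filtered conditioned medium. For pluripotent cells, use their usual medium and matrix with CloneR or 10 µM Y-27632. Fill edge wells with PBS and leave plates undisturbed for a week.

2. Sorting is too harsh. Use a 100 µm nozzle at about 20 psi, a low flow rate and a viability dye. Harvest gently during active growth, buffer with 25 mM HEPES, and aim to finish within 30 minutes.

3. Droplets miss the medium. Recheck the drop delay and confirm alignment by sorting onto the plate lid, including the corners.

To distinguish these, use parental cells to compare sorting with hand dilution at 0.5 cells per well, each in ordinary and supplemented medium. Dilution should occupy about 39% of wells. If only dilution works, suspect the sorter, whereas rescue by supplements points to culture conditions. Include a 100-cell well to help you focus, and score at two to three weeks.

If everything stays poor, test for mycoplasma, then seed a few hundred cells per 10 cm dish and pick isolated colonies, checking for mixed genotypes.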